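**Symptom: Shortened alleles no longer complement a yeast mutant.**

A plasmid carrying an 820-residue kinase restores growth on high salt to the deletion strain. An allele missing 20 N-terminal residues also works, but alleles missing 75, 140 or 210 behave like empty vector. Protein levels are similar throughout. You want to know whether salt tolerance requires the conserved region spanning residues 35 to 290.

Delete the entire region before calling it required. Try endpoints near 290, 300 and 315, sparing the kinase domain, and quantify growth against wild type and empty vector. Your inactive alleles all leave a fragment that could misfold or inhibit the kinase, which a blot would miss. Cutting further can therefore restore function, although how often is unknown. Reproducible growth above vector, even if weak, means the region is dispensable for that much activity. Failure at every endpoint supports a requirement, especially if the remainder accumulates and still binds its partners.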